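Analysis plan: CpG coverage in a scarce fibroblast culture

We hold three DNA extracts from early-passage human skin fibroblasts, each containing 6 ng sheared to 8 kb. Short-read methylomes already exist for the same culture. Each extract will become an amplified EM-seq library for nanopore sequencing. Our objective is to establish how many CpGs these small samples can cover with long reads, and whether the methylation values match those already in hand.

Coverage depends on intact templates, so we will replace the usual denaturation (20% formamide, 85 °C), whose heat probably breaks long strands that extra PCR cannot restore. Following protection and cleanup, 6.6 µL of eluate will receive 13.4 µL formamide (about 67%), spend 10 minutes at 80 °C and be chilled at once. Deamination will follow directly in 100 µL, since APOBEC works in the remaining 13.4% formamide. We expect more library. Because the complexity benefit is less certain, we will split one extract between both conditions and compare duplicates at matched depth.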